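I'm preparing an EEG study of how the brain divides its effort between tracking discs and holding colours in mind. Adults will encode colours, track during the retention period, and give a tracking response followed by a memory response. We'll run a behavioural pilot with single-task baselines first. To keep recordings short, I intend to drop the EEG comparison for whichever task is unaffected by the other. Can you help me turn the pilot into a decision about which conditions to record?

Your pilot could lead you to drop tracking prematurely. In that sequence it often shows no cost although memory suffers, whereas both suffer when they run concurrently with one answer.

Add a version in which colours and tracking targets appear together, both probes appear together, and only then is one question drawn at random. Match your nested version to it in target number, exposure and the single question. Calibrate each task alone to 70% correct, and give both versions single-task baselines with identical displays. Collect about 250 responses per task and load from each observer.

Calculate costs as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)], and inspect individuals as well as the mean.

If tracking suffers in both versions, record whichever suits your EEG analysis. If it suffers in only one, record that one. A concurrent cost might arise at encoding, so stagger the cues before interpreting it as shared storage. If neither version shows a tracking cost, rule out ceiling performance and collect more trials before removing any EEG condition.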